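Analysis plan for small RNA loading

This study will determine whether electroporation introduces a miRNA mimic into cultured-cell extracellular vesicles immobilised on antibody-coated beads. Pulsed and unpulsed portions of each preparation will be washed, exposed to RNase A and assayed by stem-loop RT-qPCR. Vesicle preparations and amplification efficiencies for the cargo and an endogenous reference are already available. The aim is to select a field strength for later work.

The primary outcome will be the reference-normalised ratio of pulsed to unpulsed cargo. Because bead-adsorbed mimic persists through cleanup and drags this ratio toward one, all samples entering it will receive poly(A) carrier RNA (25 µg/mL, 5 minutes) before cargo addition.

We will evaluate both the conventional 1 kV/cm and 3 kV/cm against zero field, anticipating greater loading at the higher setting.

Since supporting evidence is limited to one experimental system, separate unblocked, unpulsed controls will establish whether carrier lowers background before we interpret any field effect.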